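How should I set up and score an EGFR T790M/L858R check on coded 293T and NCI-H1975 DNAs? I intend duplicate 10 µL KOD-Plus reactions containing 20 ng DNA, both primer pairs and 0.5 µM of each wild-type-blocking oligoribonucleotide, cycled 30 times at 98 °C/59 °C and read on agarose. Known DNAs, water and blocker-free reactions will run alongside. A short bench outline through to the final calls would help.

The blockers suppress wild-type amplification, so 293T should lose both bands while H1975 keeps both. A failed PCR would also look blank, but your controls cover that. Blocker-free reactions show that each DNA amplifies, known H1975 shows that the blocked mix works, and a chance dropout is unlikely to strike both duplicates.

1. Prepare a master mix with KOD-Plus, buffer, dNTPs, MgSO4 and both primer pairs, which should give distinguishable product sizes. Split it, adding both blockers at 0.5 µM each to one half and RNase-free water to the other.
2. Set up duplicate 10 µL reactions in both mixes for each coded and known DNA (20 ng), plus water.
3. Denature at 94 °C for 2 minutes, then run 30 cycles of 98 °C for 10 seconds and 59 °C for roughly a minute.
4. Run paired reactions side by side on 2–3% agarose and score before decoding.

Accept the run if water is blank, both known DNAs give two bands without blockers, and only H1975 retains them with blockers. Repeat any sample with discordant duplicates, a missing blocker-free band or only one retained band.

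Call a sample that retains both bands in both blocked duplicates T790M/L858R-positive, meaning NCI-H1975. Call one that shows both bands only without blockers wild-type at both sites, meaning 293T.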